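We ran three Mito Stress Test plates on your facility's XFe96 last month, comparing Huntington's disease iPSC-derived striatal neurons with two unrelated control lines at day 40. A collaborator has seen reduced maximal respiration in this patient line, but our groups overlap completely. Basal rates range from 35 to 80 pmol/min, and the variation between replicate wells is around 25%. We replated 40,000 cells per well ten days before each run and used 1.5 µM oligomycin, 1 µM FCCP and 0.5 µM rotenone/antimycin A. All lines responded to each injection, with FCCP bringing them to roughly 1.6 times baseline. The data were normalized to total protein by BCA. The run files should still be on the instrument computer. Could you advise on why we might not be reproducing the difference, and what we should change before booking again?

My best bet is that assay noise and submaximal uncoupling are hiding a modest difference, though I'm going by your summary rather than the run files. With 25% variation, detecting a 20% deficit takes about 25 wells per group, so aim for 10 to 15%.

Patchy attachment is the likeliest source, and BCA adds error by counting coating protein and dead cells. Try PEI plus laminin, wash gently, image before and after the run, and normalize to nuclear counts. First, though, export your existing data and express maximal respiration as a percentage of each well's baseline, after subtracting nonmitochondrial respiration. If the scatter shrinks, cell number or normalization is largely responsible.

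A 1.6-fold response may also fall short of the true maximum. Make your next booking a pilot comparing 40,000, 60,000 and 80,000 cells with 0.5, 1, 2 and 3 µM FCCP in each line. Use 10 mM glucose, 1 mM pyruvate and 2 mM glutamine at pH 7.4, since missing pyruvate can cap the response.

If clean data still overlap, compare neuronal age, DARPP-32 staining and medium with your collaborator's. Huntington's phenotypes often need stress, so try withdrawing BDNF for 24 to 48 hours. If you use B-27, its antioxidants might also mask a respiratory deficit. This varies between labs and may not apply to Huntington's neurons, so check each line with and without them. Unrelated controls can differ by as much as the disease effect, so add an isogenic control if possible and compare three independent differentiations.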